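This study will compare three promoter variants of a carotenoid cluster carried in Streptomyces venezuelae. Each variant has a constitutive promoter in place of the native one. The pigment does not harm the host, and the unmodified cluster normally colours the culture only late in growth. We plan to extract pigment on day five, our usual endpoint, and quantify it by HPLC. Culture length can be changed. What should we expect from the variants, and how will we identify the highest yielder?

We will make no prediction that the variants share the parent's schedule. Promoter strength at one moment establishes neither when production begins nor how long it lasts, so day-five extracts alone could misrank them.

Replacement with ermEp1 derivatives can delay and prolong production, but that is known from a few Streptomyces albus clones making self-toxic pamamycins from an early-starting cluster. Our pigment is harmless and normally late, so a delay cannot be assumed. Production could instead come forward.

The parent and all three variants will be grown in triplicate from matched inocula. We will measure pigment and biomass every 12 h from inoculation through day five, with an extra sample near 18 h, and extend any culture whose titre is still rising. Onset will be reported as the interval between the last negative and first positive samples.

If the curves match, we will retain day five. If they shift or the ranking changes, we will first try a separate harvest time for each strain and rank the yields at those times.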